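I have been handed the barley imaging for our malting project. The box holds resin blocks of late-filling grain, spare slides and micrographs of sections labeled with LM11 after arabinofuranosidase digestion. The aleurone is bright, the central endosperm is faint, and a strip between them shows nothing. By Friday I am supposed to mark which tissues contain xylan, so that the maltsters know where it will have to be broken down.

These images form wherever LM11 can reach the xylan backbone, so my dark strip could contain covered xylan. The enzyme removes arabinose but leaves acetyl groups. In oat, layers beneath the aleurone stay blank after digestion yet label strongly after NaOH, probably through deacetylation. That evidence is qualitative, and barley needs its own check.

I will swell adjacent sections in 2 M urea for 30 minutes, wash, and pilot 0.1 M NaOH for 30–60 minutes alongside enzyme alone. After washing to neutrality, I will label both, compare the strip at identical settings, and map from the alkali-treated sections.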